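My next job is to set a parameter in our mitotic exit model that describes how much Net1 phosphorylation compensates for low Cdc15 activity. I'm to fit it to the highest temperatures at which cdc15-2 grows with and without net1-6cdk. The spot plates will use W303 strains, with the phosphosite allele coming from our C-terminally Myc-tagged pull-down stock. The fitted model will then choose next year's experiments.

My parameter could come out with the wrong sign. Untagged net1-6cdk suppresses cdc15-2 in this background, but a TEV-9Myc version is briefly reported to aggravate it. Whether that reflects the tag or another difference between strains is unresolved, and the model would assign either to phosphorylation.

Before fitting, I need a sequenced W303 allele with only the substitutions. I'll request its double mutant on the same plates as the tagged double and the singles, at temperatures allowing a shift in either direction. The tagged strain will serve as a comparison, and only untagged data will set the parameter.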